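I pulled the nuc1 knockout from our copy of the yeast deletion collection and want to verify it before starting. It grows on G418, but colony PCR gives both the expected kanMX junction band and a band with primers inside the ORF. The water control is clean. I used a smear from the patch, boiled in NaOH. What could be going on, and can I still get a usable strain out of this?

Most likely the patch is a mixture of the knockout and cells that still carry NUC1, and you can probably recover a clean strain. Cross-contamination between wells is common, and neighbouring knockouts also grow on G418.

Streak for single colonies on YPD with 200 µg/mL G418 and test about eight, using both junction PCRs and the internal ORF pair. Make sure each junction uses a primer in the NUC1 flanking DNA. Run wild type alongside, and keep a colony with both junctions and no ORF band. Restreak it once and freeze it.

If every colony gives both bands, the strain probably carries a second copy, either because it is a heterozygous diploid or because the chromosome or region is duplicated. Check which collection the plate came from and run a mating-type PCR. A diploid can be sporulated to recover G418-resistant haploids. Also check that the ORF band matches the wild-type size, and sequence it if doubtful, since mispriming can mimic a retained gene.

For a haploid with a duplication, order a fresh isolate or remake the deletion. Amplifying the cassette from this strain with a few hundred bases of flank and transforming your own wild type is quick, and also leaves behind unlinked mutations from the collection.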